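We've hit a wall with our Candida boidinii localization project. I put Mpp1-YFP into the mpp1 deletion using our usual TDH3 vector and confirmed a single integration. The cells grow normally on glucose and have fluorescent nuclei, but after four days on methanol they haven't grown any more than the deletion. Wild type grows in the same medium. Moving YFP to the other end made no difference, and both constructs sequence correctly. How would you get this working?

I'd replace the TDH3 promoter with the native MPP1 promoter, because one TDH3-driven copy most likely supplies too little Mpp1 for growth on methanol. Native expression rises sharply after the shift while TDH3-driven supply falls, leaving cells short of alcohol oxidase and dihydroxyacetone synthase. Nuclear fluorescence only shows that the fusion is made and imported on glucose, where it isn't needed. Extra TDH3 copies can give slow growth, but won't restore normal regulation.

Clone the whole upstream intergenic region, or about 1.5 to 2 kb, ahead of Mpp1-YFP and integrate it into the deletion. Confirm a single copy, since a second can lower target expression and raise formaldehyde. Build untagged versions under both promoters at the same time, then compare several transformants on methanol beside wild type and the deletion. Expect the single TDH3 copy to fail even untagged.

If both native promoter constructs rescue, you have your strain. If only the untagged one works, YFP is interfering, so try a longer flexible linker or a small epitope with immunofluorescence. If nothing rescues, check the annotated start and stop against the genomic locus, then test an independent deletion, since yours could have a damaged neighboring gene or second mutation. Tagging the endogenous gene in wild type is a good fallback, with methanol growth as the test of function.

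While you clone, image and blot the existing strains before the shift and after about four and eight hours on methanol to see whether the fusion persists intact. To check the shortfall, compare MPP1, AOD1 and DAS1 RNA with wild type at four hours. With the native promoter, expect little signal on glucose, so induce for a few hours before imaging and include untagged cells to judge autofluorescence.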